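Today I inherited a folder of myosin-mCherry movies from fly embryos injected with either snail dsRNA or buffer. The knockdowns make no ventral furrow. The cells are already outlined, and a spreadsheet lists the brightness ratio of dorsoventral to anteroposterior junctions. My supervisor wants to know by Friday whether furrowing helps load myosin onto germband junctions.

That ratio worries me, because furrowing could simply turn bright junctions into the dorsoventral bin. I'll instead fit each cell's junction intensities against their angles from the anteroposterior axis, using m + a·cos2θ + b·sin2θ. Strength is A = √(a² + b²), calculated per cell and only then averaged per embryo. Extra loading should raise A or dA/dt at matched stages. Turning should just shrink |½·atan2(−b, −a)|, which gets its own plot. Published findings conflict, so I must test both possibilities here and show confidence intervals.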